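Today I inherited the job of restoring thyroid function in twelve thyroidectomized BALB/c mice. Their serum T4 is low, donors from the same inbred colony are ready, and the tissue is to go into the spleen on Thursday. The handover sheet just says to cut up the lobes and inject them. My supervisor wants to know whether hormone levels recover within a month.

My instinct is to mince finely so that nothing suffocates. Yet circulation reaches splenic grafts in around two days, and 0.2 mm scraps tend to disappear altogether, probably from cutting damage. I want the biggest pieces I can safely deliver, so I will aim for 0.7 mm through a 20G needle. They are soft enough to pass its slightly narrower bore. Bleeding in a pilot would send me to 0.5 mm and 23G. Since labs report mixed outcomes, I will verify intact follicles in our own sections at week four.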